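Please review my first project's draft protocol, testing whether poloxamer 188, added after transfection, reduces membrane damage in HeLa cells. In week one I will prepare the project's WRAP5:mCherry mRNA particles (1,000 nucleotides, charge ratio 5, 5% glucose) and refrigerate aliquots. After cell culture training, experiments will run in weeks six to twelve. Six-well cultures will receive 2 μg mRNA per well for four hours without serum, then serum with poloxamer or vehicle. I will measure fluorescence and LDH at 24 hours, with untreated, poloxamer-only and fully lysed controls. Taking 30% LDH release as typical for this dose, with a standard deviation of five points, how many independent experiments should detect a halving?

A halving takes release from 30% to 15%, a difference of three standard deviations. With a two-sided test at 5%, three independent experiments give just under 80% power and four give over 90%. That only holds if my particles still cause the assumed damage when I use them.

Serum contributes LDH, but my untreated wells have the same background. Poloxamer is a surfactant and could affect cells or the assay, though it is mild and the poloxamer-only wells will reveal gross effects. It could also alter uptake, but adding it after four hours limits that. The glucose is diluted in the well and is identical in both arms. Changing medium discards early LDH, so I must take the 30% to mean release after the change, which is all poloxamer could influence anyway.

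The refrigerator is harder to dismiss. My particles would be five to eleven weeks old, in liquid. Glucose provides tonicity but does not protect RNA from hydrolysis, and as a reducing sugar it can slowly modify the peptide. WRAP5 condenses RNA and shields it from nucleases, but this does not guarantee chemical stability, and one break in a 1,000-nucleotide message can abolish expression. These noncovalent particles can also aggregate or adsorb to the tube, changing how much membrane-active peptide reaches the cells. I do not know the shelf life of this formulation, and none of my controls compares it with fresh material.

Both arms would share any deterioration, but that does not rescue the power. If release fell to 15%, a halving would be only 1.5 standard deviations at the same scatter, requiring about nine experiments.

Storage is therefore a real, avoidable risk of a false negative. I will keep the mRNA in aliquots at −80 °C, store the peptide frozen separately, and form particles on each transfection day. With that change, I will run four independent experiments.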